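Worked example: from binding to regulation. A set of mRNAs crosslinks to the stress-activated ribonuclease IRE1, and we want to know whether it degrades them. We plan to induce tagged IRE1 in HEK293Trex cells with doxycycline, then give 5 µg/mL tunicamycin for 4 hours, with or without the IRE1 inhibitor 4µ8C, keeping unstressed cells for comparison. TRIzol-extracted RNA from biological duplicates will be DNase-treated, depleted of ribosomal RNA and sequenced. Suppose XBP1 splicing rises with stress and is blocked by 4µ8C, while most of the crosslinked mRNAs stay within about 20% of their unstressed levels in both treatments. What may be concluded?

Sequencing total RNA measures abundance, which reflects both synthesis and decay, and transcription continues throughout these 4 hours. Could new transcripts be replacing those that IRE1 cuts and so hiding the degradation?

Unchanged transcription cannot cancel a substantial increase in decay. If an mRNA's decay rate doubles, its level heads towards half. As a rough example, take a transcript with a 4-hour half-life whose decay doubles at the onset of stress. After 4 hours it would be at about 63% of its starting level, well outside the observed range. A very stable transcript would change more slowly, but only because few of its molecules were being cut in that time.

To hide substantial cleavage, stress would have to raise transcription by a matching amount. The inhibitor arm tests this. Transcription driven by PERK or ATF6 continues with 4µ8C, so blocking cleavage would make those mRNAs rise above their unstressed levels. They do not. The remaining possibility is compensation that itself depends on IRE1, for example through spliced XBP1, since 4µ8C would remove both effects together. That could apply to an occasional transcript, but a close match across most of a diverse set is implausible. Replenishment therefore does not change the reading.

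The XBP1 result shows that the ribonuclease was activated and that the inhibitor worked, so the flat levels are informative. Duplicates cannot resolve small changes in individual genes, but they are adequate to reveal a substantial fall across the set.

We may conclude that most of the crosslinked mRNAs are not appreciably degraded by IRE1 during 4 hours of tunicamycin stress in these cells. Binding to IRE1 does not by itself mark an mRNA for destruction. Any minority that falls with stress and is rescued by 4µ8C supplies the candidates for IRE1-dependent decay.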